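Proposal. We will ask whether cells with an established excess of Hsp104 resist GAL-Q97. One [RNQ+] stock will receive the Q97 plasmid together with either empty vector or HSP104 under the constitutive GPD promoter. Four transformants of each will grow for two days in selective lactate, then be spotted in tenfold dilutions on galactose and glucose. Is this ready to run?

Review. An abrupt challenge on the plate can conceal a protector that is still getting started. This happens when Hsp104 and Q97 are both galactose-induced: aggregation takes only hours, and direct spots can show sparse colonies where an overnight galactose preculture would give even rescue.

That problem requires the protector to start when the challenge does. Yours is expressed from GPD throughout colony formation and both days in lactate, so it will have been acting for many generations before Q97 appears. This is exactly the established state you propose to test, and the vector cultures have a matching history. Go ahead, equalizing densities and spotting straight from lactate.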